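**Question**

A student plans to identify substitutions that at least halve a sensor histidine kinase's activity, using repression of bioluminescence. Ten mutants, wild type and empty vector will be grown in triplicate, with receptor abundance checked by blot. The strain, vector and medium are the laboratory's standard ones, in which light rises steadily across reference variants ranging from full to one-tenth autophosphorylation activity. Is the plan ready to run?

**Model answer**

The obvious worry, that an unstable protein could be mistaken for a poor enzyme, is covered by the blot.

The plan also judges an activity by a distant consequence, which misleads when that consequence is already maximal at a fraction of normal activity. A kinase reporter with this property stays fully repressed in severely impaired mutants. Their residues are wrongly called unimportant unless autophosphorylation is assayed directly.

That error requires a flat stretch in the relation between activity and light. Here the reference variants establish a graded relation across the relevant range, under the same conditions, so a halving of activity will show.

The plan is ready. The student should run the triplicates, compare each mutant's light with the established relation, and interpret defects alongside receptor abundance. With a reporter known to track the kinase, purifying the ten mutants is unnecessary.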